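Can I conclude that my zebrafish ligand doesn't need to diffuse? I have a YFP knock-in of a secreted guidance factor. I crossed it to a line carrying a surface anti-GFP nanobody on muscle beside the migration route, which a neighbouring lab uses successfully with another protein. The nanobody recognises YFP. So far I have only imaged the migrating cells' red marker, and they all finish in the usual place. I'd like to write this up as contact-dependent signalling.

That conclusion could mistake a trap that caught nothing for a ligand that needn't spread. Recognising the tag does not guarantee capture. In worms, muscle Morphotrap holds Wnt but fails to collect visible EGL-17::YPET, for unknown reasons. Nanobody trapping does work for zebrafish FGF8a, so each ligand needs its own check.

First, image YFP on muscle near the source in siblings with and without the trap, correcting for autofluorescence. You need accumulation that depends on the trap.

If there is none, express the receptor isoform that binds your factor in that muscle, with a separately translated membrane marker. Repeat the imaging, and inspect the muscle, since an intact receptor may signal or bind other ligands. This works for worm EGL-17, but you must validate it in fish.

Next, quantify YFP within target cell outlines at matched stages. Use only correctly positioned cells, because distance from the source itself changes uptake.

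Then interpret migration. The worm receptor sink misplaces only about half its targets, so successful arrivals can coexist with real depletion.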